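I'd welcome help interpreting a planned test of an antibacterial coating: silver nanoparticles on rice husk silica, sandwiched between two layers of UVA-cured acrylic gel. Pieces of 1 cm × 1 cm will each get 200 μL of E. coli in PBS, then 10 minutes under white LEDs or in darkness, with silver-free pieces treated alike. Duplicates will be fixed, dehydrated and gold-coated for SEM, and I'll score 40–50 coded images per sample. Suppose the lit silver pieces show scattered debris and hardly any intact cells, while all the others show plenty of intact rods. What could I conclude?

An almost empty SEM field could mean that cells washed off during fixation and dehydration. However, the dark silver pieces have the same surface and processing, and they keep their rods, as do the lit silver-free pieces. Detachment would have to remove nearly every cell only where silver and light coincide, despite an acrylic top layer common to all. It would also explain the debris poorly. Some loss of already damaged cells is likely, but selective release of healthy ones is a stretch.

The lamp could also warm or dry the drop, and leftover photoinitiator could be phototoxic. The lit silver-free pieces largely cover these possibilities. Silver absorbs some extra light, but ordinary white LEDs are unlikely to heat 200 μL enough to break up cells in ten minutes.

You could reasonably conclude that the silver-containing coating causes severe, light-dependent structural damage to E. coli at its surface within ten minutes, which neither light nor the coating produces alone in that time. The images wouldn't identify the mechanism, show that the intact rods are alive, or measure killing throughout the drop. For a log reduction, plate the drop together with cells recovered from the surface, using a silver neutraliser.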